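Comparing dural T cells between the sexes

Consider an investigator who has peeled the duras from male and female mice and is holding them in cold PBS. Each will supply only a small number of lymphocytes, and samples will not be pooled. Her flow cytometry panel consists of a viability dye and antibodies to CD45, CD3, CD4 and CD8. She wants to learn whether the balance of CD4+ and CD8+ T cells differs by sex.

Processing order becomes a concern when dural cells need hours of stimulation to reveal their cytokines. In that case the tissue is stimulated intact, since prior dissociation is reported to worsen survival. This panel identifies cells by surface markers and needs no stimulation, so the investigator should digest straight away.

She incubates each dura with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. She then disperses, filters, washes and stains the cells, and compares CD4-to-CD8 ratios among live T cells, using one value per mouse.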